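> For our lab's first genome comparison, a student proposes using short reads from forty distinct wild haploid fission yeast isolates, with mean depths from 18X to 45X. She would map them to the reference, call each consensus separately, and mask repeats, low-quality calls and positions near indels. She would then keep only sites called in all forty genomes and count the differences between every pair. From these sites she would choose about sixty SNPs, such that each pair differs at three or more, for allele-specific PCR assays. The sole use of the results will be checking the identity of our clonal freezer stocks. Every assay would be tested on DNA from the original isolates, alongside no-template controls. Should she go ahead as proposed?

Your student's strictest step is requiring a call in all forty genomes, so I would first ask whether that leaves enough sequence. At 18X, random sampling puts about 1.5 percent of positions below ten reads. Even if every isolate were that shallow and the gaps fell independently, over half the sites would survive. Real coverage is more uneven, but most of your genomes are deeper and troublesome regions tend to coincide. From a genome of about 12.5 million bases, several million should remain.

Could the depth range create false differences? In a haploid, ten good reads that agree make a convincing call, with no heterozygotes to miss. The main systematic errors arise in repeats and beside indels, which she masks. Any false SNP that slipped through would be exposed when its assay was run on the original DNA, as would a primer that amplified both alleles.

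Next comes whether sixty markers can cover 780 pairs. From general knowledge, unrelated wild fission yeast isolates differ at a few sites per thousand, giving thousands of candidates for a typical pair. Sixty reasonably balanced markers would separate such a pair at twenty or more. The species does include nearly clonal isolates, and those could need dedicated markers. However, yours are described as distinct, and her table of pairwise counts will reveal any unusually close pair before a primer is ordered, so the plan already deals with that possibility.

Discarding variable or poorly mapped regions and handpicking SNPs would distort estimates of divergence or ancestry, but you are only asking whether a tube matches its original. Nor should mutation blur that match. At around two mutations per ten billion bases per generation, sixty sites followed for a thousand generations have about a one in a hundred thousand chance of any change. A minimum separation of three also means that one miscalled assay cannot turn one isolate into another.

None of these objections holds up for your purpose, and I am confident in the design. Yes, she should go ahead as proposed.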